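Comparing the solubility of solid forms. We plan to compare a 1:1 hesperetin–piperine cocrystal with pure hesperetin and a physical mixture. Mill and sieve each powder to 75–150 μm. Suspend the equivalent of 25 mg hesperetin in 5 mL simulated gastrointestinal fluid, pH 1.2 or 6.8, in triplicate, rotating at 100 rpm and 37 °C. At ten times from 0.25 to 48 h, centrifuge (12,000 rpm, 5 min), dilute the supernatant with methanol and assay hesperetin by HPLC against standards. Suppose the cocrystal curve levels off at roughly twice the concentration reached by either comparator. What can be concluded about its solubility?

I first need to ask what solid the solution is in contact with at the plateau. The loading is 5 mg/mL, while hesperetin dissolves at very roughly tens of micrograms per millilitre, so plenty of solid remains. Nothing in the plan identifies it, however, and over 48 hours a cocrystal can convert to its components, form a hydrate or become coated.

The physical mixture is informative here. It matches pure hesperetin, so piperine is not appreciably solubilizing hesperetin. Twice that concentration is therefore supersaturated with respect to ordinary hesperetin crystals. Twofold supersaturation can persist for days if nucleation is slow, so a flat curve does not establish equilibrium. It could reflect intact cocrystal at metastable saturation, a balance between dissolution and precipitation, or another solid form. Complete conversion to ordinary hesperetin is unlikely, because the concentration would then fall towards the controls.

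I also notice that only hesperetin is assayed. A 1:1 cocrystal's solubility is governed by the product of both components' concentrations. If piperine precipitates, hesperetin can rise without that product changing. With so much excess solid, conversion of around one percent could shift the concentrations by as much as the entire effect, so I cannot assume that they remain equal.

I would conclude that the cocrystal gives about twice the apparent hesperetin solubility under these conditions, as sustained supersaturation. I could not call that its equilibrium solubility. To go further, I would assay piperine in the same supernatants, check the final pH, and run powder diffraction on the residual solids, including the mixture. Intact cocrystal with equimolar dissolved components would support a true, though metastable, twofold advantage. Otherwise, I would measure both concentrations at the eutectic point, where cocrystal and solid hesperetin coexist, and calculate the solubility from their product.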